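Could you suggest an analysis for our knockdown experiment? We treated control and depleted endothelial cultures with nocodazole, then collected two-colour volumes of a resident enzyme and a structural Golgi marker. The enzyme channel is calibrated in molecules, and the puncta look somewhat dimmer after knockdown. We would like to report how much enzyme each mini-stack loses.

First work out how many stacks those puncta represent in each condition. Around half of dispersed endothelial puncta may be doublets, making a punctum average about 50% higher than the amount per stack. A knockdown that merely separated doublets could therefore mimic enzyme loss.

Build masks from the structural marker without splitting touching partners. Deconvolve, then extract each mask's length, L, and its enzyme copies from background-corrected integrated intensity. Set the unit length, l, from electron micrographs of both conditions if possible, or begin at 0.6 μm.

Give every mask max(1, round(L/l)) stacks, inspecting any that score above two. **For each cell, divide the summed enzyme copies by the summed stack counts.** Compare those values between conditions and show both doublet fractions.

Reports of pairing vary, so establish whether it applies to your cells. Singles alone should give a similar answer, and doublets should contain about twice their signal. If they do not, present the groups separately. Confirm several doublets at higher resolution, and make sure the knockdown effect withstands modest changes to l and the masking threshold.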